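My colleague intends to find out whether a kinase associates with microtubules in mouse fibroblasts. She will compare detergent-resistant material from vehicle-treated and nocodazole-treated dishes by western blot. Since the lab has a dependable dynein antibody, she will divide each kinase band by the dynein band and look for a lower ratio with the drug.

The denominator needs changing. Nocodazole increases dynein, dynactin, BICD2 and LIS1 in U2OS residues even as tubulin declines. That isn't established for fibroblasts, but if it holds there, a constant kinase would appear depleted.

She should load equal cell equivalents, normalise to a histone, and verify drug action with tubulin and MAP4. Dynein should serve as no kind of control. She should also stain the kinase in intact and extracted cells under both treatments. If it declines with tubulin and decorates microtubules, she can accept it. If it holds steady or climbs, she should examine those images before dropping it.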